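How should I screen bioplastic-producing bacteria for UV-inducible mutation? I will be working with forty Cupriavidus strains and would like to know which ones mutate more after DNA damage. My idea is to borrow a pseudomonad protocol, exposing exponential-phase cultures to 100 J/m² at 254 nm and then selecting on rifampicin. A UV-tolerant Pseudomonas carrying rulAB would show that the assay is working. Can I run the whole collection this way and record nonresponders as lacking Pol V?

What stands out is the pairing of one high dose with a UV-tolerant control. That control responds at 100 J/m² even when the same exposure hides mutagenesis in other strains. In Pseudomonas fluorescens and P. putida, an apparent nonresponder can show a rise of severalfold to tens of times at 5 J/m². Cupriavidus may well have the same problem, so check a handful of strains before committing all forty.

1. Choose strains that differ in UV tolerance, and confirm that your rifampicin plates stop their growth. Add controls with and without Pol V, to be treated at every dose.

2. Grow at least three independent cultures of each to exponential phase in a suitable defined medium.

3. Split each culture among 0, 5 and 100 J/m², using 11 ml per 100-mm dish with the lid off.

4. Plate dilutions immediately on nonselective agar to measure survival.

5. Regrow 1.6 ml aliquots overnight with shaking, allowing longer if your strains need it.

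6. Spread 500 μl on agar with 100 μg/ml rifampicin, or 100 μl if the plates get crowded, and plate dilutions for viable counts. Count resistant colonies after 72 hours.

7. Convert both counts to cells per milliliter and divide resistant by viable. Divide each irradiated frequency by the unirradiated frequency from the same culture to get induction.

If the controls behave and a strain responds to neither exposure, try more doses, as the useful window for your genus could fall somewhere else.

Keep Pol V out of the scoring. A P. fluorescens carrier can be negative at the high dose, while P. putida lacking the enzyme responds about fivefold at the low one. Search the genomes for it, and reserve claims about function for deletion and complementation.

Accept clear positives at either dose, and if the pilot shows that 5 J/m² finds responses you would have missed, run the collection at both.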